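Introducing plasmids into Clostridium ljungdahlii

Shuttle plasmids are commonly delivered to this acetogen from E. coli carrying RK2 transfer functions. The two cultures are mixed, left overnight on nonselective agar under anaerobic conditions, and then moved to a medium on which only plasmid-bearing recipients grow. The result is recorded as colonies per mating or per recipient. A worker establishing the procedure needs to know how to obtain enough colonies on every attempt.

Water on the mating plate strongly affects yield. The usual habits of pouring fresh agar and bagging it reduce transfer, probably because absorbent agar is needed to pull cells into contact. Brief surface drying is unlikely to suffice.

Age rich, antibiotic-free 1.5% agar plates for two weeks, or keep them unsealed and inverted at 37 °C for one to two days. Make them anaerobic before use.

Only a few recipients per million acquire the plasmid, so harvest generously: 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor at 0.2–0.5. Include 10 mL of helper if the donor lacks transfer genes. Wash the E. coli in anaerobic medium and combine all the cells in about 100 µL. Spread and incubate anaerobically, unbagged, at 37 °C for 12–20 hours. The mixture should dry completely.

Scrape into 2–3 mL of medium, embed in selective medium containing 1.5% low-melting agarose at about 37 °C, and allow three to seven days.

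Support for the exact drying regime is limited. Calibrate it locally by dividing one mixture between fresh and dried plates.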